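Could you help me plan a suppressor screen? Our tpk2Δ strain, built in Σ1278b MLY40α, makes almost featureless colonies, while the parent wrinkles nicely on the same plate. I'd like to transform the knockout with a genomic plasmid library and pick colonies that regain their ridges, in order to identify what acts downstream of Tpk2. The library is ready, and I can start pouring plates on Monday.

Rebuild the starting strain before you screen. MLY40α has a premature stop in RIM15, 1216G>T, which is absent from its nominally congenic partner MLY41a. The parent still wrinkles, but the allele greatly magnifies the otherwise slight effects of deleting TPK2 or MGA1. Your hits could simply be compensating for defective Rim15, and might include RIM15 itself.

1. Sequence RIM15 in your knockout and both haploid stocks.
2. Delete TPK2 in MLY41a once you have verified its allele. Expect much of the wrinkling to remain.
3. If the two knockouts differ, cross the new one to a MATα rim15Δ strain of the same lineage with a different marker, and dissect tetrads.
4. Grow several segregants of each genotype together on yeast extract and peptone agar with 0.5% glucose. Score them blind on day six.
5. Compare wild type, both singles and the double within each mating type, since MATα alone lowers complexity somewhat. A double-mutant loss exceeding the summed single losses indicates synergy, though ordinal scores make this approximate.

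If the true single mutant is too wrinkled to screen, you can use the double, but retest every hit in both single mutants.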